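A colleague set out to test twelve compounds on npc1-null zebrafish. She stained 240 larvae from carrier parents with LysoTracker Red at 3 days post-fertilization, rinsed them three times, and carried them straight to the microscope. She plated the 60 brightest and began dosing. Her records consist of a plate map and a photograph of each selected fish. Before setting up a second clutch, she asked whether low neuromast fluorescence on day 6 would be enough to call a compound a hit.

Leave the next clutch in dye-free water for two hours after staining, and only then pick the larvae whose olfactory placodes are still bright. Freshly stained mutants are barely brighter than their siblings, so the first plate probably contains normal fish. Any of these would look like a rescued mutant on day 6. The useful difference appears as siblings lose the dye, because mutant placodes hold it for several hours. Three quick rinses do not allow time for that.

The repeat should run as follows.

1. At 3 days, rinse the clutch and a separate group of known wild types twice in egg water.
2. Dilute 1 mM LysoTracker Red DND-99 stock 1:1000, and stain both groups for an hour in the dark.
3. Rinse three times, transfer to fresh egg water, and set a timer for two hours. Keep the dishes dark at 28.5°C, staggering them if scoring will be slow.
4. Anesthetize a few larvae at a time in 0.16 mg/ml tricaine, and view the paired placodes ahead of the eyes under red fluorescence.
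5. Check that the wild types have dimmed. Otherwise, replace the water and extend the wait.
6. Rinse and plate the larvae that remain strongly labeled.

Let the staining decide how many are kept. Roughly a quarter should qualify, and many more suggests incomplete washout. Taking the top 60 by quota removed this check. Nearly all properly chosen fish should be homozygous, but support comes from a single null allele, so she should genotype samples of both classes.

On day 6, she can restain and measure neuromasts, using three days in 2.5 mM 2-hydroxypropyl-β-cyclodextrin as a positive control. Every apparent rescue needs genotyping, especially on the first plate. Even a confirmed response does not demonstrate benefit to internal organs, because neuromasts are bathed directly in the drug.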